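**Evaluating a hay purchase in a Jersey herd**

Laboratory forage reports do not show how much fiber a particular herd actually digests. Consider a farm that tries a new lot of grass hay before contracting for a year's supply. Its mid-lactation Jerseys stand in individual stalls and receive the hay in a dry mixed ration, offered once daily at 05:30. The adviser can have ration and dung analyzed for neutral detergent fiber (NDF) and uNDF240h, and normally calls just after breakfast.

The hour of collection can make good hay look ordinary. Digestibility is inferred from how far the indigestible fraction, uNDF240h, becomes concentrated in dung relative to NDF. Using dry matter values:

NDF digestibility (%) = 100 × [1 − (ration uNDF240h / dung uNDF240h) × (dung NDF / ration NDF)]

In cows given a dry ration each morning, both dung uNDF240h and the resulting estimate typically pass through a trough within four hours of feeding and reach a high near twelve hours. A breakfast visit may thus cost the hay a point or a few, however often it is repeated.

The adviser should instead sample at 13:30, eight hours after delivery, on three days. An alternative is to pair 17:30 with 05:30 the next morning, balancing hour 12 against hour 24. Each cow's samples are dried and blended in equal weights.

This pattern is known from limited work in Holsteins. For Jerseys, confirm it by sampling several animals every 2–3 hours over the full day, and move the chosen hour if it consistently overshoots or undershoots their composites.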